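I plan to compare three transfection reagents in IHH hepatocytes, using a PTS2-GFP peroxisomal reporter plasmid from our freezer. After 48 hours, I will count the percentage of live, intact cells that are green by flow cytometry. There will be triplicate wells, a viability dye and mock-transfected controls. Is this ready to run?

A targeted reporter relies on the host's sorting machinery, and a cell line can be missing one branch of it unnoticed. IHH is such a line. It imports catalase normally but lacks the receptor PEX7, so PTS2 proteins remain in the cytosol, and α-oxidation and plasmalogens suffer. Your GFP will very likely be diffuse.

For that to spoil a result, however, the question must depend on where the protein ends up. Yours is which reagent turns the most cells green. Cytosolic GFP still fluoresces, the cytometer collects light from the whole cell, and all three reagents face the same host.

Run it as written. Gate on live single cells, set the GFP threshold with the mock controls, and choose the reagent that best combines efficiency and survival.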